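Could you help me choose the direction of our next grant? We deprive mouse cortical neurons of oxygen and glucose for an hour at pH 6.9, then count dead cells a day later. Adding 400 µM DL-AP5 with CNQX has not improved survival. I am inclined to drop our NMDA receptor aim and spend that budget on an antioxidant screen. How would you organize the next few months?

At mildly acidic pH, the L-isomer in DL-AP5 directly potentiates ASIC1a, an acid-sensing channel that can drive neuronal death. Glutamate, aspartate, NMDA and AMPA do likewise. Your treatment may have closed one route to injury while widening another, so settle that before moving the budget.

Begin by ordering pure D-AP5 and using it at 50 µM. For broader blockade, add 10 µM NBQX and, if metabotropic receptors are relevant, 10 µM LY341495. Avoid CGS19755, since it also prevents glutamate from potentiating ASIC1a and any rescue would be ambiguous. Adjust the finished media to within 0.02 pH units of one another.

The decisive experiment has four groups: vehicle, D-AP5, ASIC1a inhibition, and D-AP5 plus ASIC1a inhibition. Use 100 ng/mL psalmotoxin-1 or knockout neurons. Assay glutamate in the medium from every group, including any cocktail groups. Changing the isomer may be insufficient by itself, because blockers that do not potentiate the channel can still raise glutamate severalfold during deprivation and increase death through ASIC1a.

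Meanwhile, check CNQX before reusing it. In cells expressing ASIC1a without glutamate receptors, step from pH 7.4 to 7.0 at intervals longer than a minute, testing the drug with and without glutamate. Verify that ASIC blockade abolishes the current. Testing at pH 6.0 would miss potentiation because the peak is saturated.

Finally, repeat your original injury assay with each isomer separately. The evidence for this mechanism is still slim, and L-AP5 has not been directly shown to cancel neuroprotection. For now, write only that the DL-AP5 mixture failed to protect.

Keep the aim if D-AP5 protects alone. If it adds protection only when ASIC1a is inhibited, recast the aim around a possible masked NMDA contribution. If it helps in neither condition, you have much better grounds for funding the screen.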